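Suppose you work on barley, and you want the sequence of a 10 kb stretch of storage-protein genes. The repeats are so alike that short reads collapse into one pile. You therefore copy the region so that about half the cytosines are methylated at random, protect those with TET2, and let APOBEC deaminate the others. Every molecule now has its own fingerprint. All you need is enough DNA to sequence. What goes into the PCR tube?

The ingredient to remember is 5-methyl-dCTP. You used it to write the fingerprint, and you should use it again to amplify. You might reasonably reach for everyday dNTPs, but with enzymatically converted DNA of this length, you risk an empty lane. With methylcytosine in the mix, the same material can amplify well. And because it still pairs with guanine, your fingerprint is copied faithfully.

Begin by splitting the cytosine supply evenly, with 100 micromolar methylated and 100 micromolar plain. Keep the other three nucleotides at 200 micromolar each. Pick a long-range polymerase that handles both template uracil and the modified nucleotide, and extend for ten to fifteen minutes at 65 to 68 degrees.

Why does it work? We don't know. It may steady a duplex that has become rich in A and T, but don't assume that cooler extension will do the same job. The evidence is also slim and comes from human DNA. For barley, run tubes with and without it, and look for the full-length band between cycles 15 and 30.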